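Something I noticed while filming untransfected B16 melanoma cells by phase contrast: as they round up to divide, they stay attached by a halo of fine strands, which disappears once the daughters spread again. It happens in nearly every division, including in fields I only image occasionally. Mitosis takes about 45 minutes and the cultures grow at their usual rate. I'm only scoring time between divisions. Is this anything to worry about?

No, those are retraction fibres, a normal part of division in adherent cells. As a cell rounds up, its edge pulls back and leaves thin, actin-containing strands attached to its old adhesion sites. They anchor the cell, help orient the spindle and disappear as the daughters spread.

Seeing them in rarely imaged fields argues against an effect of the light, and a 45 minute mitosis with normal growth suggests healthy cultures. You can carry on as you are.

For scoring the time between divisions, a few habits help:

1. Use the same landmark each time. Anaphase onset, or the first frame with a clear cleavage furrow, is sharper than rounding or respreading.
2. Take a frame about every 5 minutes, which is ample for cycle times and makes the daughters easy to follow.
3. Film for 48 to 72 hours, starting sparse enough that crowding doesn't slow the later cycles.
4. Record cells that leave the field, die or haven't divided again by the end, and take your starting divisions from early in the film. Counting only completed cycles biases the result towards fast dividers.

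Keep track of which cells are sisters, too, since their cycle times tend to be similar and aren't independent measurements.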